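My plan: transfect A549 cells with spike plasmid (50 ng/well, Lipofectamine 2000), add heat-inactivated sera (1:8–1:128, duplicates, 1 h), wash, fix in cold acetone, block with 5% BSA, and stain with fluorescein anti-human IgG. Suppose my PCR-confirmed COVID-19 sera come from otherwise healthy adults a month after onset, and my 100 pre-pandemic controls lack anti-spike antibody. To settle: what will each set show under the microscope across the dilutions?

Nearly all the COVID-19 sera should give green staining on the transfected fraction of cells, brightest at 1:8 and fading with dilution. Many will still be positive at 1:128, while weaker sera will drop out earlier. The 100 pre-pandemic sera should be negative throughout, with at most a faint, even background at 1:8 or 1:16.

A month after onset, most otherwise healthy adults have ample anti-spike IgG. The serum goes onto living cells, so this IgG binds spike displayed on the surface, giving a rim or patchy membrane pattern. Acetone then fixes it in place for the fluorescein conjugate to detect. The controls have no such antibody, and heat inactivation leaves IgG binding largely intact.

Could concentrated patient serum bind the A549 cells themselves and mimic a positive? That is unlikely to change the reading. The cells are intact during the serum step, so the nuclear and cytoplasmic targets of most autoantibodies are out of reach, and unbound IgG is washed away before fixation. Transient transfection also leaves many cells without spike in every well. Antibody against A549 surface components would stain those too, whereas anti-spike antibody picks out bright cells among dark neighbours.

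I will score that mosaic pattern as positive and record the titre as the last dilution showing it in both duplicates, reporting sera still positive at the final step as at least 1:128.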